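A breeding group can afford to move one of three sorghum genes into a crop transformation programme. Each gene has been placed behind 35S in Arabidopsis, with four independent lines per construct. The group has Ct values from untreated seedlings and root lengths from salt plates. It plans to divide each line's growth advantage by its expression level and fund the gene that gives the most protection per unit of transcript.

The proposed ratio divides a benefit measured on salt by a transcript level measured without it. Call untreated expression E and the fraction remaining on salt R. The stressed root has E × R to work with, so using E assumes that R equals one. Yet salt can change promoter activity and RNA stability. A useful gene with high E and low R is penalised twice, since it shows little benefit and is divided by a large number.

To obtain the missing quantity, proceed as follows.

1. Raise all twelve lines and wild type on control and salt plates, in three or more independent pools apiece. Harvest at the root assay's dose and age. If salt delays development, also consider stage-matched seedlings given 24 hours of salt or mock treatment.
2. Subtract the mean Ct of salt-stable references from the transgene Ct to get ΔCt.
3. Halving the template adds about one cycle, so E scales as 2^−ΔCt(control) and E × R as 2^−ΔCt(salt). Hence R = 2^−[ΔCt(salt) − ΔCt(control)]. Compare any decline with replicate variation.
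4. Within each construct, select the lines with the lowest ΔCt(salt), and present root growth beside that value and R. Different primer pairs need calibration before amounts can be compared between genes.
5. Treat an isolated decline as a likely insertion effect. If a gene declines across lines and gives no benefit, mark it as unresolved in the funding decision.
6. For that gene, test an unrelated reporter with an identical promoter and terminator. If it holds steady, look for sites in the gene complementary to the host's salt-induced microRNAs, alter them synonymously and transform again.
7. Assay native, recoded and wild-type plants together on both media, checking transcript persistence, downstream genes and root growth.

The frequency of this problem is unknown. Even successful recoding would not prove microRNA cleavage, since new codons and insertion sites can also change expression.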